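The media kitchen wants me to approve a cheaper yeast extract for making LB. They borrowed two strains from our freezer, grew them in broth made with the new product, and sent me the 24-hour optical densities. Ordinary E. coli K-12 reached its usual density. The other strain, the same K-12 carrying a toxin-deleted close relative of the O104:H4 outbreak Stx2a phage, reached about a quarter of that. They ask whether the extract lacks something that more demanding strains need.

Before I blame the extract, I need to know whether that culture stayed thin or grew well and then lysed. K-12 lysogens of the outbreak phage or a close relative can match their parent's exponential growth in ordinary LB, then drop early in stationary phase to roughly 10-30% of its final OD. The apparent cause is prophage induction, with no inducer added. A quarter could therefore be what this strain gives in perfectly good broth.

That expectation rests on little evidence, and toxin-deleted versions are untested, though they probably crash if their induction and lysis genes are intact. Nor does it cover all Stx2a phages, since uninduced 933W lysogens can release no detectable phage. Here is how I will check.

1. I will confirm the phage's identity, then record 24-hour curves of both strains in old and new LB, using three independent cultures and identical aeration. I will measure uninduced phage release alongside.

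2. From each curve I will take doubling time, peak OD, final OD and fractional loss, 1 − final/peak. This matters most, because an endpoint hides any decline.

3. In each broth, I will run qPCR for a phage gene and a chromosomal reference on the exponential starter and final whole culture. ΔCt is Ct(phage) − Ct(reference), ΔΔCt is ΔCt(final) − ΔCt(starter), and the fold increase is 2^(−ΔΔCt). Induction can vary greatly with medium, so one broth cannot stand in for the other.

4. I will read the measurements together. Falling OD with a large copy increase supports induction. A low plateau with an unchanged ratio points toward nutrition, which I would pursue in minimal media, checking whether the defects track copy increases.

5. I will take viable counts across any decline and confirm by colony PCR that survivors retain the prophage.

If the lysogen peaks and crashes alike in both broths, its low endpoint is no reason to reject the extract.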